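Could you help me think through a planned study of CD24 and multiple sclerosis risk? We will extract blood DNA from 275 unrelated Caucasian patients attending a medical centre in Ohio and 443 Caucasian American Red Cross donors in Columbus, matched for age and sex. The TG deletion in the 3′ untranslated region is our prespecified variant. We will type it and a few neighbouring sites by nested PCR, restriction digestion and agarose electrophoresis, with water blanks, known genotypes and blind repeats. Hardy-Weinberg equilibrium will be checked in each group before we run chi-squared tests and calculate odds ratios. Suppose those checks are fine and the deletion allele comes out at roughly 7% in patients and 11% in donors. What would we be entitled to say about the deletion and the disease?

Let's put the counts on the board. We have 550 patient chromosomes and 886 donor chromosomes, so roughly 39 and 97 carry the deletion. That gives an allelic odds ratio near 0.6, a 95% interval of roughly 0.4 to 0.9, and a P value around 0.01. Because the variant was prespecified, the neighbouring sites don't dilute that test.

Could ancestry produce the gap? Caucasian is a broad label, multiple sclerosis is commoner with northern European ancestry, and Hardy-Weinberg checks would miss mild stratification. The bias is the difference in ancestry mix multiplied by the allele frequency difference between ancestries. If our groups differed by a generous 20 percentage points in their mix, the deletion would have to differ by 20 points between European subpopulations to explain our four-point gap. For an allele near 10%, a few points is more typical, giving a bias of roughly half a point to one point. Beside a sampling error of about 1.5 points, that is small, and with both groups recruited in Ohio, ancestry is unlikely to be the explanation.

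Could the typing do it? Nested PCR runs to a plateau, and abundant product or uncuttable heteroduplexes can leave misleading bands. But we would have to miss about 22 of 60 deletion alleles in patients while missing none in donors. Known genotypes and blind repeats should expose a failure that large, and errors shared by both groups would generally shrink the difference.

So we can say that the deletion is associated with lower multiple sclerosis risk in this population, with roughly 40% lower odds per allele and considerable uncertainty about the size. That is consistent with protection and merits independent replication. We cannot yet call the deletion causal, since it may travel with another functional variant, or say anything about disease progression.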